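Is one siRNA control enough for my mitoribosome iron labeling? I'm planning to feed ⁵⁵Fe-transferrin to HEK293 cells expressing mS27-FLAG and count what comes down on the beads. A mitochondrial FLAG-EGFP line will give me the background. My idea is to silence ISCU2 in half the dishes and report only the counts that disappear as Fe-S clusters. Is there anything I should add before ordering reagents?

Add dishes co-depleted of the cluster-ligating subunits mS25 and bS18m, and count your lysates as well as your beads. Silencing ISCU2 makes cells accumulate iron, and mitoribosome counts may go up even though the clusters are real. Your subtraction could then report no clusters at all.

Labs get different results here, so see what your cells do. Run both lines with and without confirmed ISCU2 knockdown, divide counts by input protein, and blot the recovered complex. A drop with steady background and recovery means your original test works. Flat or higher counts alongside higher lysate iron or background mean it can't answer the question. If nothing moves, you need independent evidence.

That is where the extra dishes help. Expect a modest starting signal, roughly three times background, and look for it to sink toward the EGFP level. The depletion disrupts subunit assembly too, so it won't identify the binding cysteines. If the signal sinks while lysate ⁵⁵Fe stays similar to mock, report the iron as specific to the particle.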